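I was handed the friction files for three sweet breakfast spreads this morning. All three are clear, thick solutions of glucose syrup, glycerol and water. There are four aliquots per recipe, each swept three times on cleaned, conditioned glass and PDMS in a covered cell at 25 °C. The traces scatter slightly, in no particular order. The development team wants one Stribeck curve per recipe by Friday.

Can I use all the sweeps? With a cheese spread I would hesitate, because sliding seems to join fat droplets into a lasting film. Repeat passes then read low by an amount that depends on the recipe, and I would have to represent the product with first passes on fresh material.

These spreads, however, are solutions of sugars and glycerol. They have no fat droplets and no emulsion to break. The surfaces were already conditioned, the cover limits evaporation, and the scatter is unrelated to sweep order. I can treat the three passes as repeated readings of the same material. Keeping only the first would throw away useful data.

I will therefore average in the ordinary way. At each speed, I will take the mean of the three sweeps within each aliquot, then calculate the mean and standard deviation of the four aliquot values. My sample size is four per recipe, because sweeps sharing a loading are not independent. The team will get those three curves on a logarithmic speed axis.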